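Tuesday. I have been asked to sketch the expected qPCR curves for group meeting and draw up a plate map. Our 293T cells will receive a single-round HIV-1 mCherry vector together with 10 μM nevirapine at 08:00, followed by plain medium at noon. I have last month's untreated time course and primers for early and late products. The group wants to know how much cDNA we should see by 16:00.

My first impulse is to draw a jump at noon, as all the waiting particles start together. But that assumes that the drug leaves and the particles stay competent. With rate proportional to 1/(1 + C/K) and K around 0.1 μM, just 1% carryover halves synthesis. Particles also decay while waiting, and even allowing for that can leave a prediction too high.

I will therefore draw a nearly level afternoon line, climbing less steeply than a fresh transduction, with late products furthest behind. I cannot honestly put a copy number on 16:00. The evidence is narrow and the mechanism is unsettled.

The plate needs no-drug, pulse and constant-drug rows, all fed at noon. Constant drug tells me how much of any rise is leakage. I will harvest at noon, every hour afterward and tomorrow, which should distinguish delay from loss. Everything gets divided by the same untreated reference, since separate maxima would conceal a deficit.

Until our pulsed slope matches the early untreated slope, I will label noon only as "medium changed."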